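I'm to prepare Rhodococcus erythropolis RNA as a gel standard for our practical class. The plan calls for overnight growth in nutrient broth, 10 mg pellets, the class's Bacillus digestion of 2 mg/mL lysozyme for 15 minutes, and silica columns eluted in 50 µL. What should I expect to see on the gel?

One setting here was chosen for a different, very obliging target. A strength that suffices for the most responsive subject can do nothing visible to another, which then seems incapable of responding. I remember this from auditory brain slices. A modest current sets off network bursts, probably through a few excitable cells, yet leaves many directly connected neurons silent, so they go uncounted.

Bacillus is my easy responder, and waxy Rhodococcus needs much more. I expect faint or empty lanes, and I could easily decide from them that lysozyme can't open this organism. That would send me to steel beads, which seldom give intact RNA.

In fact lysozyme opens it reliably, though I couldn't have reasoned my way to the dose. I'll drain each pellet, resuspend it in 100 µL of 40 mg/mL lysozyme without detergent, and leave it for an hour at 37 °C. I'll keep the columns, since TRIzol after this digestion fails to give intact RNA. Then nearly every lane should show distinct 23S and 16S bands.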